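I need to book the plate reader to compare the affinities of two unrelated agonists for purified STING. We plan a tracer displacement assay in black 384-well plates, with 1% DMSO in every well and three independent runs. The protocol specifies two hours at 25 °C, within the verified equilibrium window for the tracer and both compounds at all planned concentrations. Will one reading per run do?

Solvent effects are the obvious worry, but DMSO is matched across all wells.

What makes me pause is that two different molecules get the same incubation. A common deadline can handicap whichever candidate takes longer to show what it can do. In cells secreting a reporter, a slow agonist can keep gaining apparent potency after a fast one has settled, so their ratio depends on the hour of reading.

For that to happen here, at least one curve would have to be moving still. But both compounds and the tracer are at equilibrium by two hours, even in the most dilute wells. However fast each got there, waiting longer won't change how much is bound.

One reading per run will do. I'll book three slots, read the full displacement curves at two hours, convert the midpoints to affinities as usual, and report a single ratio with its uncertainty across runs.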